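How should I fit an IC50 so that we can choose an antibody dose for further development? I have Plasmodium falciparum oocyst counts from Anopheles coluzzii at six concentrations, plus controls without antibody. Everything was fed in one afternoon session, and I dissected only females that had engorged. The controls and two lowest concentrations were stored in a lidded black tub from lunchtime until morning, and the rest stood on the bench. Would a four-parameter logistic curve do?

The curve may suit, but these data confound dose with light. Darkness around the meal raises oocyst prevalence and intensity, even among equally fed mosquitoes given blood at the same hour. Your bench cups therefore probably show exaggerated inhibition, which can pull the IC50 down and suggest too small a dose. Rerun every concentration and control under one regime: three dark hours before feeding, foil during it, and about 18 hours in opaque containers afterwards. Calculate 100 × (1 − treated/control) within each feed, and fit your curve to those values.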